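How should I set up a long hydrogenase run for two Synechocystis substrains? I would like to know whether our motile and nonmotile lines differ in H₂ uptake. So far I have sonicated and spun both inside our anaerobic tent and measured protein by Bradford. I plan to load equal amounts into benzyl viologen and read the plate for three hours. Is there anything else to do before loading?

The purple color builds as hydrogenase passes electrons from H₂ to viologen, while other extract components can take them back. Your slope is therefore a net rate from whichever enzyme molecules are currently active. Even in a tent, it can drop to nothing in around half an hour.

Before loading, desalt both samples and then add reduced glutathione, all inside the tent. Flush a 5 mL desalting column with 25 mL of oxygen-free buffer, put on 0.5 mL of sample, and collect the protein in roughly 2.5 mL. Redo your Bradford, then make each sample 0.5 mg/mL in protein and 2.5 mM in glutathione. Weigh the glutathione out fresh, as its oxidized form slows the reaction.

You may see a peak about twice as high, with over half that rate remaining at two hours. Allow for a lag by comparing your strains' steepest 30-minute stretches, and give early and late rates too.

This has not been widely validated, so spare some wells for each strain's original supernatant and its desalted extract without thiol. Include glutathione without extract as a blank.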